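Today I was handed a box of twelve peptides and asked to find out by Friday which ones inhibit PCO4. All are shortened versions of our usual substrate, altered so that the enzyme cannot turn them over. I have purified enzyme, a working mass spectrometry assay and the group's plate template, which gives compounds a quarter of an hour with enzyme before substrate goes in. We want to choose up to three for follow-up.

I should add each candidate together with substrate and choose hits from those wells. Given time alone with an unreactive mimic, PCO4 can run several times faster than its control, so our template could make me discard an inhibitor as an activator. Giving vehicle wells the same wait won't help, because the effect needs the mimic.

I'll make double-strength enzyme with Fe(II) and ascorbate, and double-strength substrate with TCEP and candidate. In a separate set, I'll move the candidate to the enzyme side. Both sets need vehicle and an unrelated peptide. After six minutes at 25 °C, I'll combine equal volumes, then quench samples in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes.

I'll divide each linear slope by its own vehicle slope. Peptides that fall below one beyond control scatter on simultaneous addition will get a dose-response in that order. The second set tells me whether early exposure raises the ratio, suggesting priming, or lowers it, suggesting slow inhibition. A ratio near one won't rule out binding, since some enhancement can remain.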